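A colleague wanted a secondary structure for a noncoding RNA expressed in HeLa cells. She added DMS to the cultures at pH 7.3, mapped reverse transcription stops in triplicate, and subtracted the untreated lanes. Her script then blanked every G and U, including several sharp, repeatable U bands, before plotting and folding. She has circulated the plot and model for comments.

Blanking G and U is customary, but doing it before plotting hides possible evidence of modification. Pseudouridine is sequenced as U and appears to react more readily with DMS, so her sharp bands may mark it. That link has thin support and varies between labs, which is why she should check it directly.

Her A and C folding restraints can stay. The plot should regain all reproducible U and G stops above background, in a separate color.

She should then incubate about 30 micrograms of DMS-free total RNA with 0.17 M CMCT in urea-bicine-EDTA buffer near pH 9 for 10 minutes at 37 °C. After precipitation, four hours at 37 °C in 50 mM sodium carbonate with 2 mM EDTA, pH 10.4, strips this carbodiimide from G and U while leaving pseudouridine tagged. She can map the stops against a sample lacking CMCT, leaving strong natural stops unassigned.

Uridines positive in both assays are probably accessible pseudouridines. Those positive with DMS alone may sit in an unusual environment. Until she has the result, her report should name both explanations.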